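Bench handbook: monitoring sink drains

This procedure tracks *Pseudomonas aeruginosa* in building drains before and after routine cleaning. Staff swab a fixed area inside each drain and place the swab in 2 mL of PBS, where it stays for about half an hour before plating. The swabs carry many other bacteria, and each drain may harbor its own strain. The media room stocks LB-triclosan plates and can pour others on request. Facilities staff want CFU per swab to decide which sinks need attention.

1. Request Vogel–Bonner minimal agar without triclosan. The stock plates seem suitable because this species resists triclosan, but time in PBS can keep half or more of the viable cells from forming colonies on them. Strains differ, so a heavily colonized drain could look cleaner than it is.
2. Vortex, dilute serially by adding 20 µL to 180 µL, and plate several dilutions. Expect tenfold steps, because a sudden collapse suggests poor recovery. The triclosan loss seems density-dependent, which rules out a standard correction.
3. Confirm the identity of representative colonies, since other drain organisms may grow on minimal agar.
4. Report confirmed colonies × dilution factor × 2 mL ÷ plated mL, which gives CFU per swab.
5. Validate with local isolates, because the evidence is limited and does not cover drains. Give three independent cultures of each the usual PBS wait, and look for a selective-to-plain-LB count ratio near one.
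6. If triclosan is required, collect and dilute entirely in LB to remove the PBS exposure. Work promptly and keep tubes cool to limit growth, and validate this version too.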